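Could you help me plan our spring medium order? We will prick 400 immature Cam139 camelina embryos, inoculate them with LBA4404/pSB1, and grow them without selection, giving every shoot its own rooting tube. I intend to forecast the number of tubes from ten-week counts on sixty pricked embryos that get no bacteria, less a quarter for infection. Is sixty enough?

Change the treatment before worrying about the number. In your material, inoculation after pricking lifts shoot production to over twice the pricked-only level, so your forecast would leave you badly short. Whether bacteria, media or handling drive this is still open, but the plan is the same regardless.

Put replicate dishes through the entire pricking and inoculation procedure, beside pricked-only controls, all with Timentin and no hygromycin. Any transgenic forecast needs its own hygromycin run. Pencil in 1,200 tubes, then order 400 times the inoculated pilot's ten-week shoots per starting embryo.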